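How far can you trust a standard list of markers? In fly embryos, Eagle is said to label four neural stem cells per half-segment. Thoracic segments hold a fifth, easily mistaken for its neighbour until a second stain, Msh, tells them apart.

Immunologists meet the same trouble when they take mouse panels to rats. CD4, absent from mouse B cells, appears on most B cells in the rat spleen's marginal zone, swelling the apparent T cell count. Both rules cover more cells than their users expect.

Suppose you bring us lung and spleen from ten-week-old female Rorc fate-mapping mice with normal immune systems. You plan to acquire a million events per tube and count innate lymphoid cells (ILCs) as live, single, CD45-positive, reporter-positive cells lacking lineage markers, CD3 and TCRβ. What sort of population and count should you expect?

Your gate is another such list, and it will accept every cell that fits, whatever its ancestry. The unlisted occupants are αβ T cells. They carry the reporter, can turn down CD3 and TCRβ together, and are so plentiful that slight leakage swamps the ILCs. You may see a tight, reproducible cluster and still overestimate ILCs twofold to fivefold.

Expect apparent T cells to account for roughly 40–80% of the gate, although that range rests on limited evidence. We ask you to add CD5, which remains bright on them, preferably on its own detector. Bring a fluorescence-minus-one tube, and use it with your sample's T cells to place the cutoff. Measure the CD5-positive share separately for each mouse and organ, and report only the CD5-negative remainder as ILCs.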